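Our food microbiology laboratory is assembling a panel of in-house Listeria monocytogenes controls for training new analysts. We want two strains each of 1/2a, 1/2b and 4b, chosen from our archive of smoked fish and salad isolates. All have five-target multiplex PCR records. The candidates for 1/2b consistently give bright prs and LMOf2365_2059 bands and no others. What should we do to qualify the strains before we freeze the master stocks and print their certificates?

A serotyping PCR detects genes that usually accompany a serotype, and a strain can gain or lose those genes while its antigens stay the same. Your candidates could therefore be 4b of sequence type 782, which has no LMOf2365_1900, or 1/2a that has shed lmo0737 and picked up LMOf2365_2059. The key works for most common clones, but exceptions reach food as well as water. Even perfectly reproducible bands cannot justify a certificate.

Purify each candidate from a single colony, then have it tested against the complete O and H antiserum panels. You need both, since the O reaction distinguishes 1/2b from 4b, while only the H reaction distinguishes it from 1/2a. Alternatively, sequence it and infer the serotype from its closest serotyped relatives by core-genome multilocus sequence typing. Check the clone as well as the lineage, because sequence type 782 and genuine 1/2b are both lineage I.

Where results conflict, accept the serology or core-genome assignment and choose another strain for routine training. Each certificate should state the PCR profile, the confirmed serotype and the confirming method separately.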